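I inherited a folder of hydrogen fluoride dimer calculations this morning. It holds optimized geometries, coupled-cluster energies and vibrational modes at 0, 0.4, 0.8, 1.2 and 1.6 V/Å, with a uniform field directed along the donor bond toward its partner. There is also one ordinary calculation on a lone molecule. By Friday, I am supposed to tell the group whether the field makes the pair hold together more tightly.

Reading off H···F distances would be quickest, but they can sit on a plateau across these fields while binding climbs. I need the cost of separating the pair with the field still on.

That makes the lone-molecule file the main gap. Using it throughout would count each molecule's own attraction to the field as bonding. I'll optimize an aligned monomer at each field, at the dimer's level of theory, and take D(F) = 2E_HF(F) − E_dimer(F). This includes monomer deformation and reorientation. I must also check that every dimer is the linear form, even at zero field.

For corroboration, I'll pick out the donor stretch by its motion and subtract its zero-field frequency. Free hydrogen fluoride shifts by roughly 80 cm⁻¹ per V/Å anyway, so its curve belongs on the slide too.

The 0.4 V/Å point needs care, since near 0.5 a red shift need not mean tighter binding. Higher up, I expect only qualitative agreement. I'll plot shift against D to see where that begins, and let D settle any conflict.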